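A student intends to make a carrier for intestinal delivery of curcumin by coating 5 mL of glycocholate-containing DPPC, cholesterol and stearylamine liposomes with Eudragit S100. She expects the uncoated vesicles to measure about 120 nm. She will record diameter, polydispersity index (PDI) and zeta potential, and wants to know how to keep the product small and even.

The size and PDI of these coated liposomes depend on how quickly they enter the polymer, but the dependence appears only when addition is fast.

Question 1. Would comparing 5, 20 and 50 µL/s identify a good rate?

No. Those rates produce similar particles and would tempt her to conclude that speed makes no difference. Moving to 250 µL/s lowers both size and PDI, though the amount of improvement is uncertain. Zeta potential would not alert her, since it confirms coating without registering the rate effect.

Question 2. How should she carry out and assess the coating?

She should first take all three measurements on the bare liposomes. Next she prepares 5 mL of S100 at 2.5 mg/mL in 100 mM phosphate, pH 8, and stirs it on ice at 1000 rpm. She adds her 5 mL of liposomes, at 5 mM lipid, in 20 seconds, which is 250 µL/s. Adding in this direction keeps polymer in excess from the beginning. After 30 more minutes of stirring, she repeats the measurements. A good coat should add about a third to the diameter, giving roughly 160 nm, with PDI slightly over 0.1. Electron microscopy can expose clusters that a low PDI conceals.

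Question 3. If aggregates remain, should she just add more S100?

No. She should maintain fast stirring and dilute the liposomes first, since a feed near 10 mM lipid clumps visibly. Raising stearylamine also helps, as far as a 7:3:3 molar ratio of DPPC, cholesterol and stearylamine. Then she should test polymer concentrations both below and above her starting one. S100 gives clumps at 0.25 mg/mL and better results up to at least 2.5 mg/mL, but extra polymer is not always beneficial. Throughout these adjustments, she should keep the addition at 250 µL/s.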